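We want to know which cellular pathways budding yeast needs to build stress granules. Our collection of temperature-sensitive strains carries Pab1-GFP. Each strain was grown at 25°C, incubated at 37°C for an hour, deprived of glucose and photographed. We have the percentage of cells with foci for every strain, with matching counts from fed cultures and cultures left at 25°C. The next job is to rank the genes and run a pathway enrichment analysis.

Enrichment depends on the ranking, so consider what produces each count. Some cells have foci even when fed, so define induction as I = % starved cells with foci − % fed cells with foci.

Warming then does two things. It inactivates the mutant protein, and an hour at 37°C can itself suppress granules. A mutant's loss, L = I(unshifted) − I(shifted), therefore mixes both effects. Wild type experiences only the heat effect, so the gene's contribution is estimated by L(mutant) − L(wild type), the genotype-by-temperature interaction.

However, if heat pushes wild-type induction toward zero, a defective strain has no room to fall further. Subtraction cannot recover that information, so the exposure must shrink.

Evidence on how quickly suppression develops is limited. Test wild type after 0, 10, 20, 30 and 60 minutes, accepting only holds that preserve induction. If the hour fails, repeat the screen with about 10 minutes in prewarmed 37°C medium, followed by 10 minutes of warm starvation. Retest negatives after an hour at 33°C. Then rank by interaction and run the enrichment, treating negatives without confirmed inactivation as unknown.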